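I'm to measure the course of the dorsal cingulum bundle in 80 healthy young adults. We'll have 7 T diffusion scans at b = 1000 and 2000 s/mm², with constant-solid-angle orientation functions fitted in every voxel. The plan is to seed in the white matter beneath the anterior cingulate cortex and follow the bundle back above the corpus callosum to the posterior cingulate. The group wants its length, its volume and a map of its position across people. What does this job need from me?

In human scans like these, front-to-back orientations dominate the deep frontal white matter, and they keep streamlines from traveling sideways. That matters when someone seeds the anterior cingulate and wants to reach the insula or ventrolateral prefrontal cortex. Those routes often come out sparse or missing, and the remedy is then to divide each direction's amplitude in the crossing region by its across-subject standard deviation and track again.

Does anything I need have to make that crossing? My seed is in the same neighborhood, but my streamlines will run backward along the medial side of the hemisphere, inside the cingulum. None of them has to pass laterally through deep frontal white matter. Ordinary tracking on the functions as fitted is therefore the right approach.

First, I'll register each person's anatomical image to their diffusion data and make the usual white matter mask.

Second, I'll draw the seed on a coronal slice through the cingulum beneath the anterior cingulate, and a waypoint in the same bundle above the splenium. I'll use the same landmarks for everyone and handle each hemisphere separately.

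Third, I'll add our normal exclusion masks, including one at the midline to remove callosal streamlines.

Fourth, I'll run probabilistic tracking with the same step size, curvature limit and number of samples in all 80 people. I'll keep the streamlines that reach the waypoint and trim them to the stretch between the two regions.

Fifth, I'll take length from those streamlines and volume from the density map, using one threshold fixed in advance.

Finally, I'll warp the thresholded maps to our template and calculate the fraction of people whose bundle occupies each voxel.

The methods section will describe standard tracking with unmodified orientation functions. I can start drawing the seeds as soon as the scans are ready.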